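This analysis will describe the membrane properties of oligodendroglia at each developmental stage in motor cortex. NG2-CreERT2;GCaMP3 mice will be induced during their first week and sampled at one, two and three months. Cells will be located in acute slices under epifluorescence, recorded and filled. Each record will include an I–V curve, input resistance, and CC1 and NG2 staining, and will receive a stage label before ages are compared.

Targeting depends on unamplified GCaMP3, whose signal weakens with maturation, so myelinating cells will tend to escape sampling. Because a linear, CC1+/NG2− profile appears before myelination, we will code such cells as "differentiating (putatively premyelinating)" at all three ages and report how they were selected. We will add myelin basic protein (MBP) staining and recode a cell as myelinating only when its filled processes join MBP+ sheaths. Since support for the fading is qualitative, we will also compare the recorded stages with those in fixed sections amplified with anti-GFP.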